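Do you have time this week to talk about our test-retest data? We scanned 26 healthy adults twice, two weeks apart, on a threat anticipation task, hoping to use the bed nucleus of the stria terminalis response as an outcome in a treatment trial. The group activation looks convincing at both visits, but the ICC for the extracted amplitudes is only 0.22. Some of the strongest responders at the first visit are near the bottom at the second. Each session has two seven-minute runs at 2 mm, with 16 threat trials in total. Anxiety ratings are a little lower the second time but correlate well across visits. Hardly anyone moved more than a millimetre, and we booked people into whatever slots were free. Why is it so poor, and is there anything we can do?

I can't meet, but my best bet is that 16 trials are too few for such a small, noisy region. Group activation only needs a consistent average, whereas ICC needs stable differences between people.

First, correlate run one with run two within each visit. Poor agreement points to measurement noise. The nucleus borders ventricles and veins, so pulsation, breathing and slight misalignment matter even in still participants. Check each mask, extract unsmoothed data from a bilateral anatomical region, and add physiological or CSF regressors. Try threat against baseline too, since subtracting the safe condition often lowers reliability.

If runs agree but visits don't, suspect day-to-day state or uneven habituation. Plot each person's change against their difference in scan time, and compare early with late trials. A consistency ICC well above the absolute agreement ICC indicates an overall shift, though that alone wouldn't reshuffle people.

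I'd then pilot 40 to 60 threat trials over several shorter runs, with a practice visit, a fixed time of day, consistent caffeine and sleep, and pulse and breathing recordings.

With 26 people, your 95% interval is roughly -0.2 to 0.55, and patients may vary more, raising the ICC. Still, unless the pilot reaches about 0.6, I'd make anxiety ratings the primary outcome and keep imaging secondary. It can still detect a group treatment effect, so use your observed variance to estimate the sample needed.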